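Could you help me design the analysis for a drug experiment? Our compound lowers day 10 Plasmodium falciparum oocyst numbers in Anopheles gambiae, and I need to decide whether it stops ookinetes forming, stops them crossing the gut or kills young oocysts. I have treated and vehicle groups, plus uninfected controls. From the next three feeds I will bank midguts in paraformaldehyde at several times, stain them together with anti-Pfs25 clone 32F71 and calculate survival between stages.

Change the preparation before banking anything. Paraformaldehyde appears to abolish ookinete staining by 32F71, so both groups could look empty and you might place the block too early. Your uninfected controls would look perfect throughout. The evidence is limited, so check it by staining vehicle-group bloodmeal ookinetes with and without your fixative.

Then sample every feed as follows.

1. Measure ookinete formation in homogenates air-dried on coated slides, fixed for two minutes in ice-cold acetone and stained with 32F71.
2. Measure crossing at 28–32 hours in complete 2 µm serial sections stained with Giemsa. Track individuals between sections, separating those short of the epithelium, those within it and oocysts.
3. Measure establishment at 56–62 hours by staining intact, unfixed guts with FITC-32F71 in PBS without detergent. Image promptly within containment.
4. Count oocysts conventionally on day 10.

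At each stage, divide the treated mean by the vehicle mean, and look for where that ratio falls consistently across feeds. Blank early vehicle samples followed by abundant oocysts mean that the assay failed.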